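A swab from a sheep's nose comes back laden with mucus, debris and cells. Even after its DNA is purified, a PCR test for a respiratory bacterium may find nothing until the extract is diluted tenfold. Something in it, possibly the abundant background DNA, holds back the reaction.

The general point is that adding more sample also adds more of everything mixed with it. If any of that hinders the test, a generous helping can give a feeble answer.

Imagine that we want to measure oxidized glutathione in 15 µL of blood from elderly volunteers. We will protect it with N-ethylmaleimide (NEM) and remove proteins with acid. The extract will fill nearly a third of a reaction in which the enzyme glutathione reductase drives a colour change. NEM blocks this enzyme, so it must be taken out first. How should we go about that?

Nearly a third is a generous helping, and whatever the cleanup leaves in the extract will reach the enzyme in quantity. In the sheep test, the hindrance probably comes from the swab. Here we would introduce it ourselves by washing out NEM with the customary solvent, dichloromethane. This cuts the rate by about half, probably because some dissolves in the watery sample, and small amounts of oxidized glutathione become harder to see. Diluting would thin out an already faint signal.

The better answer is a gentler solvent. Chloroform and ethyl acetate slow the enzyme even more, but octanol, which scarcely enters water, preserves about 95% of its speed. Shake the sample with five times its volume of octanol for two minutes, spin it, and discard the floating layer. Three rounds remove about 99% of the NEM, with nothing to evaporate. Then neutralize the extract and compare it with standards treated the same way.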